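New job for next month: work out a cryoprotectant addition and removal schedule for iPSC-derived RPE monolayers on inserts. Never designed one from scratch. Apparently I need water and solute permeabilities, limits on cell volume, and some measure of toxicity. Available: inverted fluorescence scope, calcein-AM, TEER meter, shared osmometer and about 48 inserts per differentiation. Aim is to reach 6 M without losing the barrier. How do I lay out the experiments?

I'd measure permeabilities and damage limits, model a schedule, then test it by TEER, allowing two differentiations. Start with ethylene glycol in a HEPES-buffered carrier, using mature inserts with stable TEER.

1. Calibrate volume (6 inserts). Load about 2 µM calcein-AM for 30 minutes and record fluorescence at 200, 300, 600 and 900 mOsm/kg, checked on the osmometer. The signal depends on quenching, so pilot this first. If pigment or the membrane interferes, use lightly pigmented cells on coverslips and treat the values as approximate.
2. Measure permeabilities (same inserts). Image about once a second during rapid switches to sucrose, then to 1 M cryoprotectant, at room temperature and near 4 °C. Correct for bleaching and fit the two-parameter model to the shrinkage and recovery.
3. Find volume limits (18 inserts). Test 100, 150, 300, 600, 1200 and 1800 mOsm/kg in duplicate for 10 minutes, diluting the carrier for the low values. Make each of the top three once with sucrose and once with NaCl, matched on the osmometer. Sucrose can damage endothelial monolayers more than salt at the same nominal osmolality, though this is unsettled and may not hold for RPE, so compare the two and choose a limit that passes in both. A reasonable pass is 80% of baseline TEER at 24 hours.
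4. Measure toxicity (24 inserts). Test 2, 4 and 6 M for 5 and 15 minutes in the cold, in triplicate, with six handling controls. Load and unload stepwise within your volume limits so that osmotic injury doesn't masquerade as toxicity.
5. Validate on the second differentiation. Compare three modelled schedules with handling controls, reading TEER at 1, 24 and 72 hours, then staining for viability and ZO-1.

As a starting schedule, try 0.75, 1.5, 3 and 6 M for 3 to 5 minutes each, with the last two cold. Remove through 3, 1.5, 0.75 and 0 M with 0.3 M sucrose, then plain carrier. If 6 M proves toxic, try an equimolar ethylene glycol/DMSO mix. If imaging fails, refine this schedule by TEER alone.

Always change both chambers together, keeping the apical level slightly higher to avoid lifting the sheet. Read TEER at one temperature with a blank subtracted, since cooling alone raises resistance.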